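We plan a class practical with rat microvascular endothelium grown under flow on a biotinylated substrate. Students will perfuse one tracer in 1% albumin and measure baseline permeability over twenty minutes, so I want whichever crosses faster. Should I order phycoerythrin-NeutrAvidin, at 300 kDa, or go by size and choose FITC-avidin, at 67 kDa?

Choosing by size assumes that both candidates meet the same obstacle. That fails when one has another way across, as polymer-coated quantum dots seem to: they appear to pass through endothelial cell bodies, and can accumulate faster than much smaller proteins. Your candidates, though, are both proteins that cross at the junctions between cells, where the bulkier one is held back more.

With a shared route, size is a sound guide, so order FITC-avidin. Expect roughly three times the permeability of the larger conjugate. Have the students perfuse it at about 0.1 µM, record the luminal intensity, and image the substrate every two minutes, briefly flushing out free tracer each time.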